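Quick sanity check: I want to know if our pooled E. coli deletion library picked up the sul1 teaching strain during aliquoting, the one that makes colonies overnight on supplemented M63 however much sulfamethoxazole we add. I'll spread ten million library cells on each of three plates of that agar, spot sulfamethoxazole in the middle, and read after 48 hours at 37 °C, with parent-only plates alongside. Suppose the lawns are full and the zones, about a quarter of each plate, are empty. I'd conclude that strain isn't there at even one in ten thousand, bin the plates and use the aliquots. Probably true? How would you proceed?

How many resistant cells would the test encounter? At one in ten thousand, each plate receives a thousand. A quarter land in the zone, so I'd expect about 250 colonies per zone and 750 overall. Chance can't plausibly turn that into zero. Even with 1% recovery, I'd expect seven or eight.

Could the strain be there and fail to show? Too much drug near the spot is the obvious candidate, but you say it grows however much you add. Could the medium be unsuitable, or growth too slow? It makes colonies overnight on this same agar, and you're allowing 48 hours. Could it have lost resistance? A few cells might, but hardly enough to erase hundreds of colonies.

What about its neighbours? Sulfonamides act slowly, so susceptible cells divide a few times before stopping. That uses some nutrients. But a zone that looks empty holds little biomass, and a fast resistant strain should form colonies before the distant lawn drains it. Could the neighbours protect or poison it? Sul1 is a drug-insensitive target enzyme, so it doesn't clear the drug and let a lawn grow over its colonies. I also have no good reason to expect arrested library cells to kill it.

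Could empty zones arise from a failed assay? Full lawns show that viable cells were spread and the agar supports growth. Clear zones show that the drug works and the supplements aren't bypassing it. The parent plates provide the susceptible comparison. Resistant deletion mutants could have confused a positive result, but they can't explain away an empty zone.

So yes, your conclusion is very probably true for the material sampled. It doesn't prove complete absence, but your stated limit has a wide margin. If the zones are empty as described, I'd discard the plates through normal biological waste and use the aliquots.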